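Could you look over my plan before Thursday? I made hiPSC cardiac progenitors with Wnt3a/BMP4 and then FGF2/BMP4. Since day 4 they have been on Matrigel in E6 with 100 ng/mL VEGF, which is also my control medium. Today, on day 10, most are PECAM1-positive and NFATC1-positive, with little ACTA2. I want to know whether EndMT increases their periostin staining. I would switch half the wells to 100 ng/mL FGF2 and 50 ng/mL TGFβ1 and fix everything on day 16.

Go ahead with this batch. I would hesitate over a good day-10 stain if BMP4 and TGFβ1 had been in the specification medium, since such cells can become mesenchymal by themselves and shrink the apparent effect of induction. Yours have had VEGF as their only specification factor since day 4. The earlier BMP4 is a normal part of making the progenitors and gives you no reason to start again.

Assign wells from each differentiation to both arms today, and keep your day-10 samples. Feed the controls their present medium at its present dose, and give the other wells your induction factors in E6 without VEGF.

On day 16, stain both arms together for periostin, PECAM1, NFATC1 and ACTA2. Image them with identical settings and compare periostin signal per cell, treating independent differentiations as your replicates. A modest ACTA2-positive minority in the controls is normal. Results are mixed across labs, so confirm in those same images that your controls have kept their cobblestone shape and endothelial markers.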